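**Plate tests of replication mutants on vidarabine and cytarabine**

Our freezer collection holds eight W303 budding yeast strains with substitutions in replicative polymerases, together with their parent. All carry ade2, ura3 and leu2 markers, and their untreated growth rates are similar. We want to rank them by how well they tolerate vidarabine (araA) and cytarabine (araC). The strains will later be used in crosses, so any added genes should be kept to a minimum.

Give the strains two human kinases, adenosine kinase (ADK) and deoxycytidine kinase (DCK). On the medium below, yeast takes up enough of both drugs but performs their first phosphorylation poorly. Pairing the transporter hENT1 with DCK, by analogy with labelling strains, spends a gene on transport and risks weak araA activation.

1. **Integrate both kinases at LEU2 in one construct.** Put ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. DCK is there for araC. It handles araA relatively poorly, and yeast's own adenosine kinase gives no useful sensitivity, so human ADK covers that drug.
2. **Repair ade2 and ura3.** The construct restores only leucine prototrophy.
3. **Pour defined medium without thiamine, adenine, uracil and leucine.** Native uptake suffices here but cannot be assumed on rich medium. Omitting thiamine may derepress transporters, although that explanation is an inference.
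4. **Titrate each drug, starting around 10–20 μM.** Include the engineered parent, a kinase-free strain and an engineered Pol δ proofreading mutant. Choose a dose that spares the parent and inhibits the mutant. The starting range comes from strains also carrying hENT1 and thymidine kinase, so ours may differ.
5. **Spot threefold dilutions and follow growth for five days.** Include drug-free plates for comparison and a higher dose, because Pol ε proofreading mutants respond less readily.
6. **Blot every strain for both kinases.** Unequal expression can mimic a replication phenotype.
7. **Run gemcitabine as a specificity control.** It should inhibit proofreading mutants and their parent about equally.

The pair is sufficient in W303, but each kinase's role is inferred from substrate preferences. Single-kinase strains would let you check it. Add hENT1 if sensitivity stays weak despite confirmed expression, or add it with thymidine kinase for BrdU or EdU labelling.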